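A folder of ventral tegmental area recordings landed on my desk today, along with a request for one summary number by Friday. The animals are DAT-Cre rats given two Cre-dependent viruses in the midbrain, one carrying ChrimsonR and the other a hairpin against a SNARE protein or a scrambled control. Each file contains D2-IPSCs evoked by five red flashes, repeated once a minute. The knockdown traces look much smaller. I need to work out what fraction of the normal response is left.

The red flashes are the detail that settles my analysis. ChrimsonR expression depends on DAT-Cre, so the stimulus selectively fires dopamine neurons.

Had these currents been evoked with an electrode, I would worry about norepinephrine axons. They would escape the knockdown, add their own D2 current, and make up a disproportionate part of the smaller response. I would then need recordings in UK14,304 from both groups, with idazoxan reversal. Here those axons have no opsin, so I can use the files as they are.

I will check that illumination and opsin expression were comparable, take the mean of three stable peaks per cell, and reduce the cells to one value per rat. Friday's number is 100 × knockdown mean / scrambled mean, and resampling rats will give its confidence interval.

I will label it as remaining D2 transmission. Before attributing the drop to release, I will ask whether responses to applied dopamine were preserved. Hairpins usually leave some protein behind, so I will not describe the remainder as independent of this SNARE.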